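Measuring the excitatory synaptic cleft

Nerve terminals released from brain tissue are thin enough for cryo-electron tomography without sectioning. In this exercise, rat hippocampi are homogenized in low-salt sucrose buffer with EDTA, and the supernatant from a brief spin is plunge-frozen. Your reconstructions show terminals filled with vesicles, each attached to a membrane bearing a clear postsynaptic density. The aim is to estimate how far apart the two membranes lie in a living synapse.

Trace each postsynaptic membrane through the volume, label it sealed, open or uncertain, and average each class separately. Terminals carrying only an open patch can have clefts about 30% wider than intact synapses, roughly 40 versus 31 nm, despite a convincing density. Including them can inflate your estimate. Terminals facing a sealed compartment tend to stay near 32 nm, so use them as the control within each preparation. Evidence for this is limited, so confirm that the difference repeats and that sealed terminals match intact synapses before calling their width native.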